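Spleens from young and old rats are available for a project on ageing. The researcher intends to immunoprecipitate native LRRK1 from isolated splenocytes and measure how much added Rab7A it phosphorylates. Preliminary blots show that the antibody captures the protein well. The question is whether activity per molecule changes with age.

Extract with 0.3% CHAPS or 1% digitonin, and keep washes Triton-free. The reason follows from how product accumulates:

Product ∝ kinase recovered × original activity × fraction of activity preserved.

Dividing phospho-Rab7A / total Rab7A by LRRK1 signal cancels only recovery. Routine 1% Triton X-100 spares recovery but shrinks the last factor, so the underestimate survives normalisation. This is unverified in splenocytes, so test both extractions beside recombinant LRRK1.

For direct lysate blots, signal instead depends on Rab7A extracted. Milder detergents roughly halve that amount, so Triton remains appropriate there.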